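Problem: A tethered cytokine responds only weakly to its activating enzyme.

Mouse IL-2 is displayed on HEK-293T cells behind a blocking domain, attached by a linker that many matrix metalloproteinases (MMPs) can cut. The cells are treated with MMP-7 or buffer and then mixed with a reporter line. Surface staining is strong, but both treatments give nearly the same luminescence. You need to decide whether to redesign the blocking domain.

Likely cause: The producer cells may have cut the linker already. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can almost fully activate such a construct. Adding marimastat lowers this background, but expect some to remain. For complete masking, remove the five genes.

What to do:

1. Build a control with an equally long linker cut by 3C protease, which the cells lack. If only the MMP version signals without enzyme, suspect the host. If both signal, improve the blocking domain.

2. Obtain or make cells lacking all five MMPs. Electroporate Cas9 with three guides per gene, sort single cells, and sequence every locus in each candidate. Allow at least several weeks.

3. Confirm that the clone makes unmasked IL-2 as well as its parent does. Reporter cells can also cut the linker, so profile their whole MMP family by RT-qPCR and choose knockouts for them too.

4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and harvest at 48 hours.

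5. If you cannot wait, titrate marimastat from transfection onward. Use the lowest nontoxic dose at which background plateaus, and wash it out just before a short digestion. Masking will probably be partial, and GM6001 should not be assumed to do better.

6. Normalize signals to expression and calculate leak as (undigested − mock)/(unmasked − mock). Leak should match the 3C control, and digestion should roughly restore the unmasked signal.

7. Tag the mask and run a western blot. A smaller IL-2 band lacking the tag before digestion reveals premature cutting.

Limits: Evidence is thin and results differ between labs, so run these checks on each construct. It is unknown which MMP is responsible or whether every deletion is needed. Skip the knockouts if your cells spare the linker or the leak is acceptable.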